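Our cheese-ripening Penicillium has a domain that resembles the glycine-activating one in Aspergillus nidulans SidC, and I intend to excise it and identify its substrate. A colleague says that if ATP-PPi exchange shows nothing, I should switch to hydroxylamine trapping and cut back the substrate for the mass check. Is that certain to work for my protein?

No, but it is the right plan. In vitro, SidC's second module is silent in exchange yet active in trapping, which needs only the forward reaction. With excess glycine it attaches several residues, hiding the single-residue shift. Homologues are untested, so leave both possibilities open.

If exchange is blank, combine 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate with 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0. Leave for 16 h at 30 °C. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, spin for 5 min at 17,000g, and read 200 µL at 540 nm against blanks. Repeat a negative beside a known active domain, and rethink construct and panel if only that control responds.

For intact MS, give 100 µM holo protein, carrier included, two equivalents each of amino acid and ATP for 10 min at 25 °C with magnesium. Run 1 mM amino acid with 5 mM ATP too, to reveal chains. Assign glycine if it traps and the limited sample gains 57 Da.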